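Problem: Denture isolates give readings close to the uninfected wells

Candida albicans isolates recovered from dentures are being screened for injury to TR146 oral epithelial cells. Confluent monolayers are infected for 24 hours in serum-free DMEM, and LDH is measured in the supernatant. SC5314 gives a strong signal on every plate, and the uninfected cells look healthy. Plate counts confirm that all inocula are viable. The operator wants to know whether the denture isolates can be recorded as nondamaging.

The telling detail is that the only strain working in serum-free DMEM is SC5314, which filaments unusually readily. Damage depends on hyphae and their candidalysin, so this control can succeed in a medium that leaves other isolates as yeasts or short germ tubes. Most vaginal isolates behave that way in DMEM and do better in RPMI-1640. The evidence is limited and comes from A431 cells, so oral isolates on TR146 need their own comparison before you classify them.

1. Inspect the infected wells. Long hyphae confined to the SC5314 wells point toward the medium.
2. Seed about 5 × 10⁴ cells per well in a 96-well plate and grow to confluence with 10% serum. Allocate wells to RPMI and DMEM, each with several isolates, SC5314 and uninfected controls.
3. Serum-starve overnight in the assigned medium.
4. Replace it with 100 µL of that medium, free of serum and phenol red.
5. Suspend washed yeasts in the matching medium and add one per 100 epithelial cells. For 5 × 10⁴ cells, use 100 µL at 5 × 10³/mL.
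6. Incubate for 24 hours at 37°C in 5% CO₂. Look again for hyphae, and confirm that uninfected TR146 cells tolerate RPMI.
7. Centrifuge gently and measure supernatant LDH.
8. Calculate 100 × (isolate − uninfected)/(SC5314 − uninfected), taking controls from the same plate and medium. Repeat on separate days.

Adopt RPMI if it lifts the isolates reproducibly above background while the uninfected cells stay healthy. Modest signals are useful, as vaginal isolates typically reach only about a tenth to a third of the reference even in RPMI.

Do not add serum to force filamentation, because it raises background LDH and produces hyphal clumps even in poorly filamenting isolates. Whether a heavier inoculum compensates for DMEM is unknown. Measuring IL-8 instead is unlikely to help, since that response also depends on candidalysin. If SC5314 remains the only positive, keep investigating the conditions before declaring the isolates harmless.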